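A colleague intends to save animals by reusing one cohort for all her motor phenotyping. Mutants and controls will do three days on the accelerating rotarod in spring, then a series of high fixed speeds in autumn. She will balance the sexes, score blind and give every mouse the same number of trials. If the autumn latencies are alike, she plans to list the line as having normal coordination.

Add two reversal trials to the autumn session. Run the rod at 10 rpm, have it change direction about every 15 seconds, and time each mouse until it falls or reaches 5 minutes. Repeat the spring protocol at about that time too, so that familiar and unfamiliar tasks can be compared at one age.

The rest of the design is sound, but equal trial counts do not guarantee that a deficit will show. In the Pgc1α SINE knockout on C57BL/6J, rod-experienced animals are indistinguishable from equally experienced controls even at the highest fixed speeds, while two trials on an unfamiliar reversing rod expose their impairment. Neither the brevity of the spring training nor the summer off should be assumed to remove this risk. How far the pattern carries to other lines is unsettled, so reversal is a starting point here, and the same-age comparison will show whether it adds anything.

I recommend going ahead with this amendment. Any autumn null should appear with the spring training described, and the line should be listed as normal only if it passes the reversal trials as well.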